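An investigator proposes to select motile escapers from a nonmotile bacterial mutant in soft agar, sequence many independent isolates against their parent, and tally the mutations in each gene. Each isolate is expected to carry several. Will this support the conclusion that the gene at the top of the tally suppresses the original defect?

It won't by itself. Reaching the edge rewards both suppression and better spreading, so the tally mixes them. Concentrated adaptations can therefore outscore dispersed suppressors. In Listeria monocytogenes EGD-e, fliM recurs in rsbX-deletion escapers and selected wild type, while the probable suppressors span the SigB pathway.

To check for this elsewhere, sequence independent wild-type isolates selected identically. To recover dispersed hits, tally by pathway, retaining shared genes at lower rank. Then rebuild candidate and shared alleles individually and jointly in the unselected mutant, and credit what restores motility before further mutants arise.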